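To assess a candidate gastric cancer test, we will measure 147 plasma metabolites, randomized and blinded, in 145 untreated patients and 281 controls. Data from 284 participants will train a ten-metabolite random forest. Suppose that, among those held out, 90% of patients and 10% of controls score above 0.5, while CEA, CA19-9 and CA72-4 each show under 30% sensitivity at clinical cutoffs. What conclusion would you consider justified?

A random forest combines the votes of many decision trees into a score, and the chosen cutoff trades sensitivity against specificity. With metabolite selection and fitting confined to the 284 training participants, the remaining 142 provide a fair internal test. A proportional split would leave about 48 patients and 94 controls. The results correspond to 90% sensitivity and 90% specificity, with rough 95% confidence intervals of 78–96% and 82–95%, respectively.

A sensitivity comparison raises the question of whether the model catches more cancers simply by calling more people positive. If so, many controls would also score above 0.5, yet only 10% do. The conventional markers may operate at somewhat higher specificity, often around 95%, but relaxing their cutoffs to allow 10% false positives would have to more than triple their sensitivity to close the gap. That is implausible, and a difference of over 60 percentage points is also far beyond the sampling uncertainty.

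The justified conclusion is that the ten-metabolite model distinguishes untreated gastric cancer patients from these controls well, and is substantially more sensitive than CEA, CA19-9 or CA72-4 individually at their clinical cutoffs while retaining good specificity. A positive result is about nine times as likely in a patient as in a control. This is strong performance in a case-control population and supports taking the fixed model and cutoff forward to prospective validation in the people who would receive the test.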